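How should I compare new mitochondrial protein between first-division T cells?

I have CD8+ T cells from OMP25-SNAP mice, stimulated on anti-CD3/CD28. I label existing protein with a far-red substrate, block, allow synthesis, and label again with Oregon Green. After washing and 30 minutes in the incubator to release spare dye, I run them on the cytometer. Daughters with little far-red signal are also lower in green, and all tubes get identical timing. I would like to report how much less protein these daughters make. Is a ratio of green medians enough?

Best answer: That ratio mixes synthesis with clearance. Mitophagy continues during your incubator step, carrying labeled OMP25 to lysosomes, where it is degraded and acid can quench Oregon Green. Nearly all activated CD8+ T cells label initially, but signal falls within 30 to 60 minutes. Cells with little old label lose it fastest, so identical timing still underestimates their synthesis selectively.

Repeat the experiment with a reading taken straight after washing.

1. Label old protein, block and allow synthesis as before. Add 5 µM SNAP-Cell Oregon Green for 30 minutes at 37°C, including tag-negative and freshly blocked controls.
2. Promptly wash two or three times in cold buffer, spinning for five minutes at 4°C.
3. **Skip the incubator step, put the cells on ice and acquire immediately.** Keep essential staining brief and cold.
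4. Straight after labeling, give parallel aliquots 20 nM bafilomycin A or vehicle. Return them to 37°C and read at 30, 60 and 120 minutes. Two hours with 1 µM CCCP is your positive control for loss.
5. Gate by division number and far-red intensity. In each gate, S(t) is the green median minus the time-matched tag-negative median. Compare S(0) for synthesis and S(t)/S(0) for retention.

At time zero, tagged cells must clearly exceed both controls. Otherwise, wash more or use less dye. If you still need a warm rest, use the shortest that clears background and confirm that your subsets retain signal similarly.

A dim population that emerges only with warming and shrinks with bafilomycin indicates clearance. Expect the drug to slow the loss without necessarily stopping it.

S(0) is your best estimate, although it still reflects earlier turnover, and the chase cannot distinguish quenching from destruction. The cold handling and background subtraction are reasoned precautions that have not been optimized, so inspect your controls each time.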